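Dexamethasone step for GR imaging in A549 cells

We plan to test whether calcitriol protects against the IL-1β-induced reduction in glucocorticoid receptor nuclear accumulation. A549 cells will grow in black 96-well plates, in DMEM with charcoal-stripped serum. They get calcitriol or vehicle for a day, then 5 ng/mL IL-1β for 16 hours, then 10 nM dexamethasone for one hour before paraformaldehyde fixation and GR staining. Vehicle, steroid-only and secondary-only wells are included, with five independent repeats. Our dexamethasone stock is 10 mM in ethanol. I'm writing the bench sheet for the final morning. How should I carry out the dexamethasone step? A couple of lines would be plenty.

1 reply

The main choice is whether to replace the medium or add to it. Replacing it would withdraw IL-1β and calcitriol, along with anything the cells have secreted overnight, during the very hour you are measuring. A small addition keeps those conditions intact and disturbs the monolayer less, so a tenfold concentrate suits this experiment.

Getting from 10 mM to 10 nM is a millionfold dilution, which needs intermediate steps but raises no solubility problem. If the first hundredfold step is in ethanol, the remaining ten-thousandfold dilution in medium leaves 0.01% ethanol in the wells. That is unlikely to influence GR, and your vehicle wells will match it.

Would sixteen hours of cytokine leave enough of a mark that its presence in the last hour is optional? I can't assume so, because an effect that builds slowly may still depend on continuing signalling. Washing it out would risk losing the very deficit that calcitriol is meant to prevent, so the sheet should say explicitly that the medium stays on. Assuming 100 µL per well, I would write this.

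"Dilute 10 mM dexamethasone 1:100 in ethanol, then 1:100 and 1:10 in warm stripped-serum DMEM to give 100 nM, and dilute ethanol alone identically for the vehicle. Without removing the medium, so that IL-1β stays present, add 11 µL per well (10 nM final), return to 37°C for 60 minutes, and fix in the order of addition."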